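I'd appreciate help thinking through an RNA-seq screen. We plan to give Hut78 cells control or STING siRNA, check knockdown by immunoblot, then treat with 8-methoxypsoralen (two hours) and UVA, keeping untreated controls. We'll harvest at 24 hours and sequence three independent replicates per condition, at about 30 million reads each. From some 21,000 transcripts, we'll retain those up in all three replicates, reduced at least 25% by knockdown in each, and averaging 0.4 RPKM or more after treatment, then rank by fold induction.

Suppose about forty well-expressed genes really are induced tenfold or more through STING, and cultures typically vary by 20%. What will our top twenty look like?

With 21,000 candidates, I first wonder whether noise could reach the top. Variation of 20% per culture gives roughly 0.4 log2 units of scatter per comparison, or 0.23 averaged over three. Tenfold induction is 3.3 units, so unchanged, well-measured genes won't come close.

Near-zero baselines could inflate ratios, though. At this depth, 0.4 RPKM is roughly 24 reads per library for a 2 kb transcript. A tenfold result would need about 72 treated reads against seven untreated across the replicates, which is very unlikely without real induction. Sparse baselines can exaggerate a gene's rank, but should rarely invent its response.

Could STING-independent genes slip through? I estimate a chance 25% reduction occurs roughly 15% of the time, so about 0.4% would pass three times, somewhat more at low counts. Even a hundred strongly induced, STING-independent genes would contribute about one at most.

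Given effective knockdown, I expect your top twenty to be all or nearly all real STING-dependent responders, induced around tenfold or more and drawn largely from your forty. Their exact order will be uncertain, and a few real but weakly expressed responders may join them. The screen should work as planned.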